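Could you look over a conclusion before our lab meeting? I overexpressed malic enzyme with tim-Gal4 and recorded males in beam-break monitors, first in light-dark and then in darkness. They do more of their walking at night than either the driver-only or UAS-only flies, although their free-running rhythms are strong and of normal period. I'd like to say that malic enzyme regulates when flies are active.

Hold that claim until you have tested unrelated proteins. With tim-Gal4, even these can shift day/night activity while sparing period and rhythm strength. Neither of your controls makes a Gal4-driven protein, so neither can reveal this.

Cross the driver to UAS-lacZ and UAS-luciferase, matching background and copy number. Record them alongside your overexpressors and all parental controls. Score each fly as (D − N)/(D + N), using mean day and night activity, then run ANOVA with Tukey's test. Claim specificity only if malic enzyme differs consistently from both unrelated proteins and its parental controls.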